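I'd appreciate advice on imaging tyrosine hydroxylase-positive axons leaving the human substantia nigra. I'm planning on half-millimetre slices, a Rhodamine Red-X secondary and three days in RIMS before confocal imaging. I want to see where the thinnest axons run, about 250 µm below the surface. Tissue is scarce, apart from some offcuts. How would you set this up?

Your rhodamine label will be sitting in iohexol, and that component of RIMS weakens its fluorescence. Even well-stained axons could become too faint to follow. Try OPTIClear, which has less iohexol and dims the dye less, though it won't give you buffer-level brightness.

Stain the offcuts and take reference images in buffer. Equilibrate some in each medium for six hours or more at 37 °C. On day three, image at 250 µm without touching the settings. Commit your slices to OPTIClear if thin axons rise further above background; otherwise, stick with RIMS.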